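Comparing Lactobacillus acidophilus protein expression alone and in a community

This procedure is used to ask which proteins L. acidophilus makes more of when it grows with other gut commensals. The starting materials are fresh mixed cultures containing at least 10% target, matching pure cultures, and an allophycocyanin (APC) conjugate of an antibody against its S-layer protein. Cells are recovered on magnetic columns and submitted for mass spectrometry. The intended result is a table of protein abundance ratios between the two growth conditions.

Bacteria of different species can stick together, so even a specific antibody can deliver foreign cells to the eluate. Their peptides may match conserved target proteins and mimic increased expression. Column washes leave such cells attached, whereas trypsin can release them while preserving fluorescence and capture.

1. Stain with the antibody for 15 minutes at room temperature. Wash at 13,000 × g for 5 minutes to remove unbound conjugate.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC magnetic particles and allow 15 minutes at 4 °C for binding.
3. Wash in separation buffer with the same spin. Aspirate carefully and completely, as leftover serum blocks trypsin.
4. **Digest in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.** Doing this before the column lets the detached species flow away.
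5. Apply to a conditioned column in the magnet and wash three times with separation buffer. Save the flow-through to track losses.
6. Remove the column from the magnet and elute in 500 µL buffer.
7. Assess purity by cytometry, gating on pure cultures because polyclonal antibodies can weakly stain other species. Plate and sequence an aliquot as well, since mixed clumps pass for single positive cells.
8. Wash in protein-free buffer to limit carryover into the mass spectrometer.
9. Put the pure cultures through identical steps before calculating ratios. Trypsin probably trims surface proteins, so an undigested reference could create false differences. Its effect on proteomic results has not been measured.

Experience extends to only one strain and antibody. Before committing samples, process halves of one labelled suspension with and without digestion, examine both fractions, and confirm surface labelling microscopically. Unstained events in the eluate should decline while target yield holds. Reduce the digestion time if yield declines too.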